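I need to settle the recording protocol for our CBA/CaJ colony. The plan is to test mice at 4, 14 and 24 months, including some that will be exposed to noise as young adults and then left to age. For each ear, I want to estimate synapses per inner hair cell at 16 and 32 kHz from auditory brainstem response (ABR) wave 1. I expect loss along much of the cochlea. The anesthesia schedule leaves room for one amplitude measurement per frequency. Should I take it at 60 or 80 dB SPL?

Most people would reach for 80 dB, since it is customary and gives a big, easily marked peak. That amplitude does track broad synapse loss. But I want the closest estimate for each ear, and in this mix of young, old and previously exposed mice, 60 dB predicts the counts better. I can expect to trim about half a synapse per inner hair cell from my error, leaving about two.

So I need 5 ms tone pips and an average of 512 artifact-free trials at each frequency. I'll measure wave 1, regress histological counts on amplitude in the ears we dissect, and check the error on mice held out of the fit. That equation will supply estimates for the rest.

Would anything change my mind? If I were looking for focal damage shortly after the noise, lowering the level would gain me nothing, and I'd stay at 80 dB. My exposed animals will have aged for months, though, and broad loss is what I'm after. I'm writing 60 dB SPL into the protocol.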